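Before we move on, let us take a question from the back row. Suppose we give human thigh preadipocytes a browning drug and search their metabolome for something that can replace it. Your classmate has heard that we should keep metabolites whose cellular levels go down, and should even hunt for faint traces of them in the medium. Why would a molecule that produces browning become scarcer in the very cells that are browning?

Secretion is a possible explanation, although cells damaged by the drug could also leak the molecule, and the levels alone do not distinguish the two. What you measure in a cell is synthesis plus uptake, minus consumption and export. A smaller pool therefore does not tell you that less is being made.

The behavior itself is established. In cultured human preadipocytes, a metabolite can go down inside, go up outside, and brown the cells when you add it. Its peak in the medium can be weak enough for routine processing to discard it.

Fortunately, you can proceed under either explanation, because adding the molecule tests its activity directly. Profile cells and medium with vehicle, the browning drug, and a related drug that you have confirmed does not brown. Keep the metabolites that respond only to the browning drug, regardless of direction. Open the raw medium files and look below the threshold. For our thigh cells, those drug-specific metabolites go onto the first dose-response plate, with vehicle, a positive control and a viability readout.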